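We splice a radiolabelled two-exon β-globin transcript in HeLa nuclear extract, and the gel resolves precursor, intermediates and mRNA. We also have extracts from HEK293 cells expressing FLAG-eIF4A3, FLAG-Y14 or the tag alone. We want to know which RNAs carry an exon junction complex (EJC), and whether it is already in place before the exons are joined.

Start from the two routes by which RNA can reach the beads. In the first, eIF4A3 closes around RNA with ATP, and MAGOH–Y14 locks it shut. In the second, eIF4A3 merely associates with a splicing complex, probably through other proteins. In mild buffer, therefore:

Signal = deposited + recruited + background.

Subtracting a tag-only control leaves two terms, so it can overstate deposition. Adding 1% Empigen BB removes the recruited term, while the locked clamp survives without crosslinking. Because it survives as an assembly, even Y14, which holds RNA through eIF4A3, recovers spliced mRNA. The procedure follows from this difference.

1. Prepare the normal transcript and a 3′ splice-site mutant that stalls before ligation. Make each with a first exon of about 15 nucleotides too, eliminating the deposition site 20–24 nucleotides upstream of the junction.
2. Mix each tagged extract with nuclear extract, then splice for about two hours. These subunits barely exchange afterwards.
3. Divide each uncrosslinked reaction. Immunoprecipitate half with anti-FLAG beads in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the other half, include 1% Empigen during binding and every wash.
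4. Digest with proteinase K, extract the RNA and run it beside 12% of the input.
5. For each band, calculate recovery = 0.12 × (pulldown − tag-only background)/input signal.

Both baits should recover normal mRNA and full-exon stalled RNA in both buffers, the latter placing deposition before ligation. Short-exon stalled RNA should appear only with eIF4A3 in mild buffer. Short-exon mRNA should stay near background.

This pattern rests on qualitative evidence from one substrate family in human extracts, so compare your two halves to measure losses. Survival demonstrates stable assembly without proving that the bait touches RNA.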